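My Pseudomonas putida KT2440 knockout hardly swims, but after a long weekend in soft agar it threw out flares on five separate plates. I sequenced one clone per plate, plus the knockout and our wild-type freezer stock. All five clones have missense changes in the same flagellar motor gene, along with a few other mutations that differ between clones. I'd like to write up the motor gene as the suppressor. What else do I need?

You need wild type that has spent the same weekend in agar. Your motor mutations might help any strain spread, which a freezer stock cannot reveal. Plate independent wild-type colonies identically, purify their edges and sequence them against that stock. If the motor gene changes there too, it is probably an assay adaptation.

Then revisit those other mutations. Different genes in one pathway, hit only in the knockout background, may be your suppressors. Sequence evidence alone is thin, so rebuild both kinds of change, separately and together, in the unselected knockout.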